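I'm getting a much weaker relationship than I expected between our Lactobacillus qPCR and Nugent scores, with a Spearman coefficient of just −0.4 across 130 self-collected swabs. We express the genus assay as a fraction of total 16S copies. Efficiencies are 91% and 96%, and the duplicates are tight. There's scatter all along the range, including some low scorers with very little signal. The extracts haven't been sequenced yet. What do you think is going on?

My first suspicion is that your genus assay under-detects L. iners. It often dominates in women with low scores, so poor primer or probe matching would give you normal smears with little signal. Good efficiencies only show that the assay works on your standard.

- Check the oligos against L. iners, L. crispatus, L. gasseri and L. jensenii, then run an L. iners assay on about ten of the odd low scorers and ten well-behaved samples. If it's abundant in the odd ones, change the genus assay or sum species assays.
- Poor swabs or inhibition can distort the ratio. Compare total 16S with your blanks and rerun the outliers at 1:10, which should add about 3.4 to 3.6 cycles. Dilute inhibited extracts and exclude those near background.
- Incomplete lysis under-recovers lactobacilli. If your extraction lacks bead beating or enzymatic lysis, try adding it on spare swabs.
- The smears may be misleading, since Bifidobacterium can pass for lactobacilli and L. iners for Gardnerella. Have the outliers reread blind, recording rods and cocci separately.
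- A few low scorers may really have little Lactobacillus. In reproductive-age women, communities dominated by Enterococcus or Staphylococcus most often score 0–3, though they're too uncommon to explain scatter across the range.

Look at your score distribution too, because if most women score 0–3, ties and the narrow range will weaken Spearman even with a good assay.

If those checks don't settle it, sequence about twenty extracts, including the outliers. Abundant Lactobacillus reads would implicate the qPCR, while few would point to the smear, sampling or extraction, or to one of those communities.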